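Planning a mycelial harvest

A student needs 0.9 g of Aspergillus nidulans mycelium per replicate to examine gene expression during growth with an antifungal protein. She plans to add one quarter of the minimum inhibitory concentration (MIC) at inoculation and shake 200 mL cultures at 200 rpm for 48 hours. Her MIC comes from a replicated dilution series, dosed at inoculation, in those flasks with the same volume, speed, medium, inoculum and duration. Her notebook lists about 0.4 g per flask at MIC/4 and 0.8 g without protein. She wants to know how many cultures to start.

Use MIC/4 as planned, and start three treated flasks for each replicate.

A fraction of the MIC becomes unreliable when the value is measured in static microplates and then applied to strongly shaken cultures dosed at inoculation. After that change, an antifungal protein can prevent growth at roughly a sixtieth of the plate value, and finding a usable dose may require going well below a hundredth. How widely this occurs is uncertain. This student, however, measured her MIC and yields under the very conditions she will use for the harvest. Her numbers apply directly, and she has no reason to lower the dose or run another series.

1. Prepare the cultures as before, adding the protein with the conidia. Keeping the procedure constant is what allows the recorded yield to predict the next harvest.
2. Divide the required mass by the treated yield and round up. Here, 0.9 divided by 0.4 is 2.25, so three flasks are needed, and they should supply about 1.2 g.
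3. Do the same for the controls. At 0.8 g each, two flasks per replicate are enough. Give them the protein's buffer alone.
4. Start each biological replicate from its own conidial preparation. Flasks pooled to make one sample count as one replicate, so three replicates require nine treated and six control flasks.
5. Harvest at 48 hours, weigh the mycelium in the same way as before, and freeze it promptly to preserve the RNA.
6. Check that treated flasks yield about half as much as control flasks. Agreement with the earlier ratio shows that the intended inhibition was reproduced.

She can then extract the RNA and compare the groups as usual, describing the results as expression during continuous exposure.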